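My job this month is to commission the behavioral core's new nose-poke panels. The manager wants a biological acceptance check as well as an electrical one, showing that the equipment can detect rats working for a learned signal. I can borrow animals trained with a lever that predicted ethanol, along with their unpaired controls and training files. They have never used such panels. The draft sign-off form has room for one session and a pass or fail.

I could fail perfectly good panels with that form. An ethanol cue's reinforcing effect may be absent on day one, turn up on only some later days, and be limited to sign-trackers. I will expand the form to four daily sessions and mark those lever-engaging rats in advance.

After checking each sensor by hand, I will remove the drinking ports and withhold ethanol. Active pokes will buy a 2.5-second lever presentation, every time for the first three and on variable ratio 2 thereafter. Inactive pokes will only be counted. My readout is how far active-minus-inactive responding in paired rats exceeds that in unpaired rats. I will analyze group, aperture and day together, correcting my preplanned contrasts, including sign-trackers versus other paired animals.

Could a quick habituation save three days? It would not secure a first-session effect, and nobody has established that exploration causes the lag.

Only one laboratory's work supports that lag, while food cues elsewhere often need one session, without any stated habituation. I will plot our daily counts before fixing the core's standard.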